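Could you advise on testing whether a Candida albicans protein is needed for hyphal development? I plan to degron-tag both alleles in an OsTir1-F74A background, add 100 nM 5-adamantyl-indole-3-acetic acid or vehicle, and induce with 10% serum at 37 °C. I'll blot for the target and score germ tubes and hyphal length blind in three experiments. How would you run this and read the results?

Your readout responds to anything that slows growth or polarization, so I'd first consider the auxin itself. Indole auxins can affect fungal growth and filamentation, but generally at tens to hundreds of micromolar or more. Your 100 nM is far below that, so an effect is unlikely, and the untagged OsTir1-F74A parent with and without ligand will cover it. Serum albumin could bind some ligand and hide a phenotype, but the system is very sensitive, and blotting the serum cultures directly checks depletion.

I'd pretreat yeast cells at 30 °C for roughly 30 to 60 minutes, confirm target loss, then dilute into warm serum medium containing ligand or vehicle. Score germ tubes at 1 to 2 hours and length at 3 to 4 hours, blotting at both times. Check that vehicle-treated tagged cells filament like the parent, and follow yeast growth during depletion.

Fewer germ tubes only in depleted cells would indicate a role in initiation, while normal emergence with shorter hyphae would indicate a role in extension. If yeast growth suffers comparably, the requirement is general. Normal hyphae despite sustained depletion would mean the protein is probably dispensable in serum, or that a small remainder suffices.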